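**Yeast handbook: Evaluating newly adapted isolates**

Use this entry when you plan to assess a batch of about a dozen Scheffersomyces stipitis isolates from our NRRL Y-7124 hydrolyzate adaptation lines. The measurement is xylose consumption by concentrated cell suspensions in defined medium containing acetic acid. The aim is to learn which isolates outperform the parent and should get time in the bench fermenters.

1. **Start a glucose preculture and a xylose preculture of every isolate and the parent.** Use defined medium with 150 g/L of the respective sugar. This step matters most, because the two inocula reveal different winners. Xylose alone is attractive because it avoids induction lag, but either sugar alone can leave about half of the improved isolates undetected.

2. **Incubate at pH 6 and 25°C for 96 h.** The reversal in rank is established for one liquor-adapted line at this culture age, and shouldn't be assumed for younger cells.

3. **Assay residual sugar and ethanol at harvest.** These help flag differences in cell condition, which could account for the reversal. A better changeover from glucose to xylose is another possible cause.

4. **Pitch each preculture at an A620 of 50.** Use defined medium at pH 6.0 with 75 g/L xylose and 5, 10 or 15 g/L acetic acid, giving six conditions per isolate. Cover all three levels, since added acid slows glucose-grown cells proportionally more. Don't substitute ethanol tolerance scores, because rankings differ between the two stresses.

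5. **Work out specific uptake.** Divide the xylose used by mean biomass and elapsed time, then take the mean of the three acid levels. This gives each isolate one score per preculture.

6. **Rank against the parent within each preculture.** The baseline moves, with the glucose-grown parent keeping only about a third of its xylose-grown rate. An isolate that matches the parent after xylose and holds its speed after glucose is therefore about three times as fast on that second list.

7. **Retain the leaders on either list.** A low glucose-grown score is no reason to discard an isolate, since it says little about productivity in glucose-rich switchgrass hydrolyzate.

8. **Book the fermenters for all retained isolates and the parent.** Defined medium only supplies the shortlist, so run the project's own hydrolyzate and select the strain on its volumetric and specific rates there.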